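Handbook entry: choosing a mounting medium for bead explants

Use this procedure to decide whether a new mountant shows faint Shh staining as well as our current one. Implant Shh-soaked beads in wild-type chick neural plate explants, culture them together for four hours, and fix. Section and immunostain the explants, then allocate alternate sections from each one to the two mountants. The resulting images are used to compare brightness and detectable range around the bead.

1. Use the single endpoint. Earlier fixations and bead measurements are needed when living tissues differ in ways that could drain their beads unequally. Here the groups are created after fixation from the same explants, so each pair of sections shares one bead and one release history.

2. Image neighbouring sections with identical settings, at the same interval after mounting. Otherwise, exposure or fading could be mistaken for a difference between products.

3. Mask the bead and average the signal in 10 µm rings out to roughly 200 µm. The surrounding tissue holds the faint staining that the mountant must preserve.

4. Subtract background from blank-bead sections in the corresponding mountant, because the media may differ in their own fluorescence.

5. Scale both sets to one reference. Scaling each curve to its own peak would erase the brightness difference of interest.

6. Compare profile area and the distance at which signal meets background, paired by explant. Pairing removes variation between beads, so a consistent difference can be assigned to the mountant.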